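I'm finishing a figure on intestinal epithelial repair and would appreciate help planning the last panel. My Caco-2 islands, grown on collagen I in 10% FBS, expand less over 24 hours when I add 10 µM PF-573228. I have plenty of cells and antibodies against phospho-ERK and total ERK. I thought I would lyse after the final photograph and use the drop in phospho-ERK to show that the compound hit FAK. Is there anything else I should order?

Order antibodies against FAK-pY397 and total FAK, and use those to show inhibition. Your ERK band may well get darker. Under your conditions, phospho-ERK can climb within an hour and stand at around twice control a day later, although FAK is inhibited and the islands are lagging. Your current plan could lead you to reject a working drug.

Plate enough for two collections, one an hour after dosing and one after the last photograph, with vehicle dishes beside both. Run all four antibodies. For each kinase, divide phospho by total, then divide by the same ratio from that collection's vehicle. Size the experiment from a pilot and keep the statistics two-sided.

Let those blots decide the legend. Findings vary among labs, and this compound can reduce phospho-ERK in HeLa cells, for instance. Should your response switch direction overnight, sample in between and compare island expansion across those periods. Should it rise, try several concentrations and a chemically unrelated FAK inhibitor before proposing feedback, which remains an unproven cause.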